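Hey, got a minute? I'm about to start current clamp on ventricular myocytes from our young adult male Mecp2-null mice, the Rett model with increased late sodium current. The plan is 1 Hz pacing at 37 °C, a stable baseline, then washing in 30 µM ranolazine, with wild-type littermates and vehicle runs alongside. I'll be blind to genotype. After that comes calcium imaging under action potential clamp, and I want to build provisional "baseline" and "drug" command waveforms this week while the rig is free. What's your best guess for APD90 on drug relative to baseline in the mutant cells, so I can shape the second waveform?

The obvious expectation is shortening. Late sodium current delays repolarization, the mutants have more of it, and 30 µM ranolazine should block a substantial share. That prediction holds only if the drug removes more inward than outward current, though, and at this concentration ranolazine is not selective.

Its best known additional target is IKr, which contributes little to adult mouse ventricular repolarization and can largely be set aside. Peak sodium block should mainly affect the upstroke and be modest at 1 Hz, while calcium current block should be weak. Drift during recording could alter duration, but the vehicle runs will reveal that.

The remaining concern is the potassium currents that do repolarize mouse cells, namely the transient outward, slowly inactivating and steady state currents. The mouse action potential is brief and dominated by these, and APD90 falls on a slow tail where a small loss of outward current can add considerable time. Even an enhanced late sodium current is small beside them, so slight fractional potassium block could outweigh strong late sodium block. Slower early repolarization could also increase calcium entry and the inward exchanger current that sustains the tail. How strongly ranolazine inhibits those potassium currents in these cells is the uncertain step, but 30 µM is high enough to make it a real risk.

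On balance, the best guess is modest prolongation, with APD90 on drug about 1.2 times baseline. Confidence in the direction is only moderate, and lower for the size. Prolongation would not by itself mean that late sodium current had escaped block. Build the provisional drug waveform about 20% longer at APD90 with the same resting potential, and replace it with a representative recorded waveform before collecting calcium data.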